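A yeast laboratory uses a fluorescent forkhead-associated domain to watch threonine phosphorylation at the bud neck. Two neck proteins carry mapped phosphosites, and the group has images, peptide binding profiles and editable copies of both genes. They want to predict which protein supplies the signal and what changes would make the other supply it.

Test whole-protein contacts and phosphosite supply before relying on a motif edit. The reason follows from simple equilibrium binding.

A protein offers available sites P = N × f × a, where N is abundance, f the phosphorylated fraction and a the accessible fraction. At free sensor concentration S, it binds B = P × S/(K + S), where K is its dissociation constant. Well below saturation,

B₁/B₂ = (P₁/P₂) × (K₂/K₁).

A motif swap addresses only the peptide's contribution to K. Supply and secondary contacts can therefore keep protein 1 dominant.

Each term suggests an experiment. Set each P to zero by alanine substitution to identify the recruiter. Vary K using domains with different preferences, and suspect supply if the recruiter never changes. Probe the remainder of K by modeling both whole phosphoproteins with the domain, then mutating recruiter-specific outside contacts in substrate, sensor and both. Check phosphorylation, sensor abundance and aggregation, which also alter B.

Support comes from limited bacterial work, and retargeting is unproven. Any new yeast signal must require the kinase and the new threonine.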